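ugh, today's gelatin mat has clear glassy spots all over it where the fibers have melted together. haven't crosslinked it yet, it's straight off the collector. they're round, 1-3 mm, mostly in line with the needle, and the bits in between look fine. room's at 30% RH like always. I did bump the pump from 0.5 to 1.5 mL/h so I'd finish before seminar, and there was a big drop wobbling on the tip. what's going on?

Those spots are almost certainly from the higher flow rate. At 1.5 mL/h, solution arrived faster than the jet could carry it away, so that wobbling drop grew and spat onto the mat, dissolving the fibers wherever it landed. Humidity damage or a generally wet jet would give more widespread fusion.

Go back to 0.5 mL/h with your usual voltage and distance. Wipe the tip with the high voltage off, restart onto scrap foil, and let the cone settle for a few minutes before putting in the real collector. A glass slide left in the collection zone for a couple of minutes will show any remaining spatter. If it still spits, fit a fresh needle and check for bubbles or gelling in the syringe, then try 0.4 mL/h.

When you need more speed, go up in 0.1 to 0.2 mL/h steps, adding 1 to 2 kV if the drop starts growing, and stop at the last rate where the cone holds a steady size. If you spin downward, switching to horizontal also lets drips fall clear.

The spots won't recover, but you can punch samples from the clean areas for pilot work after checking an offcut under the microscope. For mechanical or permeability tests, I'd respin, since even a small fused patch can skew the result.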